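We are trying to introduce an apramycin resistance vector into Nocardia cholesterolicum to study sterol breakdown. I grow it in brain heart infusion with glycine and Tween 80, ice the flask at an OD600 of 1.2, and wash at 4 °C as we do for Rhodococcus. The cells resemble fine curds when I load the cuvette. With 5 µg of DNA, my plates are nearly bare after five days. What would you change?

I would wash at room temperature. Cold can clump this organism, whatever Rhodococcus tolerates, and those curds probably shelter cells from DNA and make the pulse uneven.

Harvest the uniced culture at 2,400 × g for 10 minutes at 15 °C. Use room-temperature water for three washes and room-temperature 10% glycerol for a fourth, watching for smooth resuspension. Ice only the final suspension and pulse immediately.

The evidence covers just one strain, so verify the gain by splitting a culture between both wash temperatures, with equal final density and chilling.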